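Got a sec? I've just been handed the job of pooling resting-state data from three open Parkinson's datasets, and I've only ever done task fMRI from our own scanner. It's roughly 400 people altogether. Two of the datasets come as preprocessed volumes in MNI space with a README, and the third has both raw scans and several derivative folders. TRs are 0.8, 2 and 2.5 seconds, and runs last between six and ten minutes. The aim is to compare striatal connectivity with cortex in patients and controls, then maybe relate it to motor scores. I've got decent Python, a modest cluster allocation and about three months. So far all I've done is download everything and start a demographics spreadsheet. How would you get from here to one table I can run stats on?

I'd aim for one row per person, with a few prespecified striatal connectivity values, all denoised as similarly as possible.

- Spend two weeks auditing. Record each dataset's MNI template, smoothing, filtering, nuisance regression and available confounds, plus age, sex, medication state and motor scale. Check that each has both patients and controls, since otherwise site and diagnosis are confounded.
- Pilot five people per dataset. Use the third's fMRIPrep derivatives if present, or run fMRIPrep yourself. Plot power spectra too, since a step listed in a README may never have run. Band-passed data should drop sharply above the stated upper cutoff. If filtered and unfiltered versions both exist, check that they differ, then start from the unfiltered one.
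- Extract with Nilearn, using bilateral caudate, putamen and accumbens against Schaefer 200 cortex grouped into seven networks. Split the putamen, because its posterior part is most affected.
- Regress motion, white matter and CSF signals and filter at 0.01 to 0.08 Hz together, using each dataset's own TR. Don't repeat cleaning you've confirmed was done.
- Exclude people with mean framewise displacement above about 0.3 mm or under five usable minutes, and inspect atlas overlays.
- Correlate, Fisher transform, average by network and merge with demographics, aiming to finish by week eight.

Model diagnosis with age, sex, motion and site, then test motor scores within patients, accounting for medication. If the preprocessing proves incompatible, analyse each dataset separately and meta-analyse the effects.

Request any missing motion files now, as you can't recover them from realigned images.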